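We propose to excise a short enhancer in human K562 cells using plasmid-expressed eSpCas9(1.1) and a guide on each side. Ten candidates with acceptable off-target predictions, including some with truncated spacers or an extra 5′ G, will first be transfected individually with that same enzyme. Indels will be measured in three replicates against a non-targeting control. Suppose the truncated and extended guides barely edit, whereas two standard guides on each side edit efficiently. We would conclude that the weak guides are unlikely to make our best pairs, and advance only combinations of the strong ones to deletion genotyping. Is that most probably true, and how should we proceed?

The first issue is whether the weak guides were tested fairly. eSpCas9(1.1) gains specificity by weakening contacts with the displaced DNA strand, and it often tolerates shortened spacers or an added 5′ G poorly. Such guides might work with wild-type Cas9, but the excision will use the same enzyme and cells as the screen, so their weakness is relevant. Three replicates and efficient editing by the standard guides make transfection failure an unlikely explanation.

Indels can underreport cutting when repair is precise. However, plasmid expression lasts for days, allowing repeated cutting until a mutation destroys the site, so an active guide should accumulate indels. Poor editing that tracks spacer design is better explained by poor cleavage.

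Excision also needs both breaks to be open at overlapping times. A guide that cuts ten times more slowly will tend to act after its partner's site has already been repaired and mutated, so pairing is unlikely to rescue it. Single-guide efficiency will not rank the strong pairs perfectly, but two guides per side give only four combinations, and all can be tested.

The conclusion is very probably correct. Advance the four strong pairs and compare them by deletion junction PCR. Because K562 is roughly triploid, a 30% deletion rate per allele would give only about 3% complete deletions if three alleles behaved independently, so confirm loss of the internal enhancer sequence in any clone called fully deleted.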